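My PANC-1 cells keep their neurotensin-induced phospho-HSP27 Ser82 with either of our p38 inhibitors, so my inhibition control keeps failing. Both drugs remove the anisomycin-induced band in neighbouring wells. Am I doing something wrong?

Probably not. Your anisomycin wells show that both inhibitors work. In PANC-1 cells, neurotensin also activates protein kinase D (PKD) through PKC, and PKD phosphorylates HSP27 Ser82 directly, so the band can survive complete p38 blockade.

To confirm this, pretreat for an hour with vehicle, your p38 inhibitor, a PKD inhibitor such as CRT0066101 (about 2.5 to 5 µM), or both drugs. Stimulate with your usual neurotensin dose for about 10 minutes, then blot for phospho-Ser82, total HSP27 and PKD Ser910 autophosphorylation (often sold as Ser916). If the two routes run in parallel, the combination should remove much more signal than either drug alone. Keep exposures unsaturated, or you could miss a partial p38 contribution.

If you have a PKC inhibitor on the shelf, GF109203X at about 3.5 µM offers a quick first test. Should the drugs give an ambiguous result, knock down PKD1 and PKD2 together, because either can cover for the other.

For your routine inhibition control, keep anisomycin with phospho-HSP27. To show p38 blockade in the neurotensin wells themselves, use phospho-MK2 Thr334, provided neurotensin induces it detectably. You may be able to check that today in your leftover lysates.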